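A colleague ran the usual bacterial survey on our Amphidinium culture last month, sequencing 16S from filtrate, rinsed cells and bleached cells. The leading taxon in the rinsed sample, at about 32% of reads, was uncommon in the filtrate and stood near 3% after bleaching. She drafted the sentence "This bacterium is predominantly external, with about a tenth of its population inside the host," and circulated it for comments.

Neither claim follows from these data. Bacteria that multiply within algae can also drop this sharply, possibly because bleach reaches their DNA or because they have an abundant stage outside the host. The ratio of read shares therefore cannot measure the proportion inside, and since internal DNA damage remains unproven, no correction factor exists.

The sentence should read, "The taxon was closely associated (32% of rinsed reads, 3% of bleached reads), and its location is unresolved." Keep that wording until confocal imaging with a specific, controlled probe shows where it sits.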